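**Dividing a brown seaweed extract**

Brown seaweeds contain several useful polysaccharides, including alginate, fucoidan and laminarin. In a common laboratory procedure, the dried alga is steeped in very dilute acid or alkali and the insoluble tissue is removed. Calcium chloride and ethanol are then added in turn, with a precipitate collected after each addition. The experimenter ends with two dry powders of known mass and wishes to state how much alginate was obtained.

Most people begin by counting the first powder as alginate. Yet it may be chiefly other matter, richer in fucose than mannuronic acid, while some alginate passes into the second. Overestimates may be severalfold or exceed tenfold, although their size is poorly documented and must be checked for each extract. Therefore, hydrolyse both powders, determine their sugars chromatographically, and name them accordingly. Correct the mannuronic and guluronic acid mass fractions for losses using a similarly hydrolysed reference alginate. Their sum, multiplied by 0.907 and by powder mass, gives the alginate present.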